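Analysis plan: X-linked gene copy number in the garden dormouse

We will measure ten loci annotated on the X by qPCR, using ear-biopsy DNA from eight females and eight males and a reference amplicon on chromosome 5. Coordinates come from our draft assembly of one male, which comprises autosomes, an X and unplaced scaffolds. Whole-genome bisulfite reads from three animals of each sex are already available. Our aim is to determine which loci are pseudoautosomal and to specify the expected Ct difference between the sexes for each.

A male-derived assembly that lists no Y can still carry megabases of Y sequence under X or autosomal names. We will therefore allow three outcomes for every locus and assign them from depth, since coordinates alone cannot distinguish them.

Bisulfite coverage will be scaled to each animal's autosomal depth, with uncovered sites retained. We will compute S = 1 − (mean female depth / mean male depth) in windows across the genome, including the reference amplicon's region, because chromosome means conceal local blocks.

Loci below −0.5 will be called X-specific, predicting a normalised Ct one cycle earlier in females. Those from −0.5 to 0.5 will be provisionally pseudoautosomal or autosomal, predicting equal Ct. Those above about 0.7 will be candidate Y, predicting no specific female product. Intermediate scores will remain unassigned.

Candidates must be consistent across individuals and will be confirmed by male-specific PCR, then excluded from X comparisons. Because real Y sequence can score below 0.7, we will check the threshold against Sry and pilot every primer pair in both sexes.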